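Dear colleague,

A plant biologist would naturally assume that a glowing root cell made its own fluorescent reporter, especially one addressed to an internal compartment. Yet some mCherry meant for the endoplasmic reticulum can remain free and pass into adjoining cells, so that a gene seems active over too wide a region.

An anatomist likewise trusts a tidy injection of tracer into the cerebellum. But tracer can reach a neighbouring group of neurons, probably by running along a fibre bundle, and their targets then pass for cerebellar connections. In both cases, the label takes an uncounted route, and the map grows too large.

That brings me to your plan.

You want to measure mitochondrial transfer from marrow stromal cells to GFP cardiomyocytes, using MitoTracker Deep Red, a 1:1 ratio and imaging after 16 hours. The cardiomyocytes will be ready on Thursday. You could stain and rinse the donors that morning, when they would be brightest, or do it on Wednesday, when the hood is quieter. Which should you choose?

Your donors correspond to the expressing root cells or the injection site, and your cardiomyocytes to the neighbours. The uncounted route is the medium. Freshly stained brain vascular cells release dye despite rinsing, and I suspect yours will too. It would light up the cardiomyocytes' own mitochondria, and you would overestimate donation.

Choose Wednesday. Unlike the root, your donors make no new label, so waiting lets the loose portion drain away. Rinse with PBS, wash five times with medium, and keep them attached in dye-free medium for about 24 hours. Rinse at harvest and wash the pellet twice.

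That interval rests on few cell types, so pilot 1, 6, 16 and 24 hours, with donors above recipients in 0.4 µm inserts for the whole assay. Adopt a wait that leaves donors bright and recipients as dark as those beneath unstained donors.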